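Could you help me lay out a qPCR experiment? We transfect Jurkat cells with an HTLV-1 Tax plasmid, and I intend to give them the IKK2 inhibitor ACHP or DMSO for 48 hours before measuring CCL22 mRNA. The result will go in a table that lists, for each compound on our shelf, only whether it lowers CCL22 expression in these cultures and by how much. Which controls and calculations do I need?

Tax experiments with ACHP need extra care when the claim is that NF-κB carries the signal from Tax to a gene. The drug lowers Tax protein in transfected Jurkat cells, so induction could fade through loss of the inducer. That result varies between labs, and anyone making such a claim should blot Tax in their own cultures.

Your table asks only whether the compound lowers CCL22. Any loss of Tax is part of the compound's total effect, so the ordinary vehicle comparison answers your question.

1. Transfect one pool of cells and divide it between ACHP and DMSO, so that both arms start with the same transfection efficiency. Include empty-vector cells to show baseline expression.

2. Use an ACHP concentration that your cells tolerate. Keep the final DMSO concentration, cell density and treatment time equal across wells.

3. At 48 hours, measure viability and harvest all wells together. If many treated cells are dying, repeat at a lower dose.

4. Extract RNA, treat it with DNase and reverse-transcribe equal amounts. Amplify CCL22 and two reference genes that are stable under treatment, with no-template and no-reverse-transcriptase controls. Check that the primer efficiencies are all close to 100%.

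5. For each sample, subtract the mean reference Ct from the CCL22 Ct to get ΔCt. Subtract the DMSO ΔCt from the ACHP ΔCt to get ΔΔCt. Expression relative to vehicle is 2^(−ΔΔCt).

6. Perform three independent transfections, averaging technical replicates within each. Calculate the mean ΔΔCt and its 95% confidence interval, then convert them to fold changes.

Enter the fold change with the dose, duration and viability. If expression is reliably below vehicle in healthy cultures, list ACHP as lowering CCL22.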